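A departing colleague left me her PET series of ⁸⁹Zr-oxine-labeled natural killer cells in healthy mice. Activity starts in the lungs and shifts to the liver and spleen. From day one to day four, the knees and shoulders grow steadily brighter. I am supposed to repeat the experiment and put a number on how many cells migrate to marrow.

Steady brightening at the ends of long bones catches my eye, because free zirconium goes exactly there. Many transferred cells die over these days, so their discarded label could explain much of the apparent migration. Imaging free isotope would support that suspicion, yet still leave me without a clean number.

For the repeat, I want the metal captured before it reaches mineral. That means intramuscular deferoxamine at 50 mg/kg, beginning 30 minutes before transfer and continuing three times daily through day four. Waiting until the joints light up would be too late. A parallel group will get cells alone. If leakage is responsible, the groups should look alike for the first few hours and then diverge in bone, with matching lung curves.

Afterward I will flush the marrow and count it separately, as truly homed cells should keep their signal. Free ⁸⁹Zr with and without the drug will indicate the residual background. Experience with this approach is limited, so I will also verify that deferoxamine draws no more label from live NK cells than buffer does.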